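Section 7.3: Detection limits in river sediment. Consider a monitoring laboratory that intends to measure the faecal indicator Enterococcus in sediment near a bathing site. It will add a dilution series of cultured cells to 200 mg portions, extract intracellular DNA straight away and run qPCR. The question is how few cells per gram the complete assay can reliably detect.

A positive reaction requires enough target DNA to survive extraction, so lower recovery means a poorer detection limit. Bead-beating a sample whole recovers less from freshly added bacteria, on average, than separating the cells first. With sediment, the solids should then be omitted, since returning them loses nearly everything in at least one alkaline, organic-poor type.

Suspend each portion in 800 µL of 0.12 M Na2HPO4 (pH 8) with 50 mg of acid-washed polyvinylpolypyrrolidone. Mix twice for 5 minutes, with a 3-minute interval on ice. Collect the supernatant after 10 minutes at 500×g, and repeat twice with 400 µL of buffer. Centrifuge the combined supernatants for 30 minutes at 10,000×g and bead-beat the pellet alone. All spins are at 4 °C.

Published experience is mixed, and naturally occurring cells may gain less. First compare native 16S in triplicate from the pellet, the pellet with solids, and washed sediment lysed whole, including a dilution to test for inhibition. Then set the detection limit with the extraction that recovers most, and use it for all monitoring.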